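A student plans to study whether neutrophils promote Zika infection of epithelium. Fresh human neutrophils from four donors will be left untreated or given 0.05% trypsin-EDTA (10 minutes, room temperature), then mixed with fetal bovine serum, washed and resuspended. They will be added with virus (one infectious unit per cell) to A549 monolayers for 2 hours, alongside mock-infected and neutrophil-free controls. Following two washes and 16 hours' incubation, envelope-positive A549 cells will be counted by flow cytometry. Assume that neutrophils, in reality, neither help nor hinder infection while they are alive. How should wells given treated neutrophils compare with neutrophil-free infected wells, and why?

Your trypsin step was developed for hardy adherent cell lines. It relies on the cells tolerating brief proteolysis and calcium removal, and on the enzyme being stopped afterwards. Fresh neutrophils are short-lived, easily activated and full of proteases, and your assumption only covers them while they are alive, so their survival is worth thinking through.

If treatment killed many of them, released elastase, DNA and antimicrobial proteins could damage virus or loosen the monolayer during infection. That would take substantial lysis, however, and 0.05% trypsin for ten minutes at room temperature is mild. It should clip susceptible surface proteins and may cause some activation, while leaving most cells intact. Serum inhibits the trypsin, and washing removes it along with anything released so far, so little should reach the virus or its receptors.

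Unlike a cell line, neutrophils also die spontaneously overnight. Most should be alive throughout the two hours of virus adsorption, though, and the washes then remove many of them. Those remaining will mainly undergo apoptosis, which initially keeps their contents enclosed. Any late leakage comes after the virus has entered, and would have to kill or detach many A549 cells to matter much. That seems unlikely unless you add a very large excess of neutrophils.

Leftover neutrophils could also lower the apparent percentage infected if counted as envelope-negative cells. They are considerably smaller than A549 cells, so scatter gating, ideally with CD45 exclusion, deals with this.

You should therefore expect about the same percentage of envelope-positive A549 cells with treated neutrophils as in neutrophil-free infected wells. Untreated neutrophils should give a similar result, with mock wells at background. The treated cells should remain alive during the period that determines infection, and trimming their surface proteins gives them no evident new way to alter it.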